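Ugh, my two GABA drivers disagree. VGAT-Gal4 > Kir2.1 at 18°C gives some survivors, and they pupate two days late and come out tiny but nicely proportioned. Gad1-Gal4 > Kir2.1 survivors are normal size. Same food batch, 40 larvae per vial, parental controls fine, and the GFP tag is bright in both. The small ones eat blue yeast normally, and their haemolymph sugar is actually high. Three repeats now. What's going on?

My best bet is that your VGAT-Gal4 is silencing the brain's insulin-producing cells (IPCs). In larvae, commonly used VGAT and Gad1 lines label different, only partly GABA-positive populations, and VGAT includes the IPCs while Gad1 does not. Small, proportionate, delayed animals with high blood sugar closely resemble those with ablated IPCs, and normal feeding argues against simple starvation.

Lines vary, so check yours using the GFP tag on your Kir2.1. Stain about ten third instar brains from each cross for GFP and Dilp2, keeping the ring gland attached. Look in single confocal sections at the IPCs, about seven per lobe near the dorsal midline. I'd expect GFP there with VGAT but not Gad1.

These are the possibilities, likeliest first:

- The driver silences IPCs directly. If they are GFP positive, protect them with Gal80, for example using Dilp2-LexA and LexAop-Gal80. Restored size, timing and sugar would settle it. Check that they lose GFP, since incomplete protection can mimic a second site of action. Run Dilp2-Gal4 > Kir2.1 alongside to see whether it reproduces the phenotype.
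- It silences neurons that regulate IPCs and that Gad1-Gal4 misses. Suspect this if the IPCs lack GFP but retain excess Dilp2 in fed larvae. Add tsh-Gal80 to separate brain from nerve cord, and stain for GABA before calling the responsible cells GABAergic.
- It expresses outside the nervous system. Check the ring gland, gut and fat body for GFP. If the phenotype persists with elav-Gal80, follow up with drivers for whichever tissue lights up.

Because you are scoring survivors, Gad1 could also look normal because its most affected animals die. Bright GFP makes weak escapers less likely, but count survival from picked first instars for both crosses. If lethality muddies things, add tub-Gal80ts, rear at 18°C and shift to 29°C in early second instar, with controls shifted too.

If the Gal80 stocks are slow to build, try an independent VGAT driver, ideally a T2A knock-in if yours is a promoter fragment, and check it for IPC expression too. Compare sizes within each sex, since skewed survival can shift the mean, and hold off attributing the phenotype to GABA until you have identified the cells responsible.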